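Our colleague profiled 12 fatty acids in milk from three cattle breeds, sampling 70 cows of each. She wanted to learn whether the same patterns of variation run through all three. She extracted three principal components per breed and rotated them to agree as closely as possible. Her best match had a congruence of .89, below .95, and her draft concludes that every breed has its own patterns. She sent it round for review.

That conclusion does not follow. Independently estimated loadings carry independent errors, which no rotation removes, so a truly identical component can easily score .89. She should ask how much worse the data fit when loadings must be identical.

After standardizing within breeds, she should fit one simultaneous component model, Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, where loadings C serve every breed and Bᵢ belong to breed i. Pooled PCA supplies a starting C, and its residuals supply Bᵢ. She then alternates two updates until the fit settles. Scores become Fᵢ = √70·UVᵀ, where UDVᵀ is the SVD of Xᵢ[C, Bᵢ]. Loadings come from regressing data on the corresponding scores, using all cows for C and one breed for Bᵢ.

She should plot explained variance with zero through three breed-specific components and keep the smallest interpretable number beyond which it barely rises. The remaining components count as shared.

Merely similar patterns can pass as common, and accuracy with three groups is unknown. Simulating data like hers with known sharing would check both.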